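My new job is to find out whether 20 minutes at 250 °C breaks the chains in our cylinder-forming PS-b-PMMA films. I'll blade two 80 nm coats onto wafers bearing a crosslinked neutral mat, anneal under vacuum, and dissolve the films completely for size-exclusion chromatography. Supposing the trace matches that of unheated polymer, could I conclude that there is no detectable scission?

These specimens are built in stages, and a staged material can keep a memory of its assembly if its parts order before they merge. That is probably why two coats of this copolymer can finish with a different cylinder orientation from one thick coat. It may well happen in mine.

To mislead me, though, it would need a measurement that depends on how the domains lie. Dissolving the film destroys every domain, and the column sorts individual chains by size, whichever way their cylinders once pointed.

So a matching trace would mean no scission within the method's sensitivity. I'll coat twice as planned and run the heated and unheated samples under the same conditions.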